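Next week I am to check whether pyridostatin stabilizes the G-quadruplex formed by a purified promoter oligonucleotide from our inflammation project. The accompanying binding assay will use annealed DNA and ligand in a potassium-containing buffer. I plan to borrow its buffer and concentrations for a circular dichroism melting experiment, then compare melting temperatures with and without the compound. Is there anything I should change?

A rushed answer would wrongly reject the matched conditions just because this is pyridostatin in an inflammation project. The trouble I remember concerns living cells. In a mouse macrophage line, LPS added before or alongside the ligand prevents the increase in BG4 antibody staining, so reproducing a cytokine assay's treatment can conceal activity.

My cuvette will contain DNA, buffer and compound. There are no cells and no LPS, so that concern does not apply. Matching the binding assay is useful here, because both measurements will describe the same molecular conditions.

I will anneal one DNA preparation, divide it, and add ligand or an equal amount of solvent. After checking the folded spectra, I will heat both samples at the same rate and determine each transition midpoint. The shift is the melting temperature with ligand minus that with vehicle. A reproducible positive shift will show stabilization of this oligonucleotide in this buffer, which is what I was asked to test.

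I will keep the binding assay's buffer and dose and run the melts as planned.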